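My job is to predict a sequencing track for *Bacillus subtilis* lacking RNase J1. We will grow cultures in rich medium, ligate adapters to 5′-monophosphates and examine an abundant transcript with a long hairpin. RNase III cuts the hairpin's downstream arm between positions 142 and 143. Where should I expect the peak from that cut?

I'm using a detector that accepts one end chemistry, which makes me pause. Such a detector misses any product made in another form, and may show only its processed descendants. In this very strain, hydroxyl ends left by EndoA or the glmS ribozyme are invisible until an unidentified activity removes two nucleotides and exposes a monophosphate. Their peaks sit at +3, with almost nothing at +1, the first nucleotide after the cut.

All of that starts from a hydroxyl end, though. RNase III leaves a 5′-monophosphate, so my fragment is ligatable as soon as it is made. I'll predict a peak at 143, prepare the standard library and read the coordinate without any offset.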